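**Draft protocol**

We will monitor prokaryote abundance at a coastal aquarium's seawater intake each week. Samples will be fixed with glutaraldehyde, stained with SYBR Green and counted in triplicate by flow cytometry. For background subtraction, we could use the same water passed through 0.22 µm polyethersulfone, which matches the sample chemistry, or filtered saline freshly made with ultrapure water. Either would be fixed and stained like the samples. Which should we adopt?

**Comments**

The first option lets a sorting step define what does not count. If real members of the target fall on the excluded side, the total drops and a particular kind of member disappears. Hospital statistics suffer this when emergency department deaths are billed as outpatient visits: some of the sickest heart attack patients leave the records, and mortality looks lower.

Here the membrane would classify every cell that passes as background. Subtraction would lower each weekly count and selectively erase the smallest organisms.

Choose the saline. Fresh coastal filtrate commonly holds about a tenth of the original prokaryotes, 9-15% with polyethersulfone. They mostly stain dimly and differ taxonomically from the retained cells, but they belong in the total. Revise as follows.

1. Use the fixed, stained saline to establish reagent and instrument background.
2. Set the threshold to capture cells with low nucleic acid content.
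3. Count unfiltered samples and subtract only the saline background.
4. If filtrate is also run, report its count divided by the whole-water count as the passage fraction, and never subtract it.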